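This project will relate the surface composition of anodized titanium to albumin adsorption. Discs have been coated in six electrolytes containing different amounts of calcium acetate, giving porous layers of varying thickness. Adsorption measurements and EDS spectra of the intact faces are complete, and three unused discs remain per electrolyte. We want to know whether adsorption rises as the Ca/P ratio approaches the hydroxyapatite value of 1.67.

The predictor will be Ca/P measured on polished cross-sections. Intact faces of rough, layered coatings can read up to about 0.5 higher. Because this excess differs among coatings, it could reorder the electrolytes and distort the adsorption trend, and no common correction would repair it.

We will first record thin-film diffraction patterns for all six groups. Unused discs will then be cut perpendicular to the coating, embedded in conductive resin, polished and imaged to verify that the outer edge remains. Each will receive at least three EDS line scans from metal to resin at 12 kV.

The averaging window will be the outermost 2 µm of coating, omitting voids and resin. It will be shortened wherever it reaches the titania-rich layer, and set to 0.5 µm for coatings about 1 µm thick. Each scan will yield one ratio, calculated as mean calcium atomic percent over mean phosphorus atomic percent.

Adsorption will be plotted against each group's distance from 1.67, with spreads shown. Sectioning has only limited validation, so we will check the order against diffraction. Face-on values will also be reported because wet polishing may dissolve calcium salts.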